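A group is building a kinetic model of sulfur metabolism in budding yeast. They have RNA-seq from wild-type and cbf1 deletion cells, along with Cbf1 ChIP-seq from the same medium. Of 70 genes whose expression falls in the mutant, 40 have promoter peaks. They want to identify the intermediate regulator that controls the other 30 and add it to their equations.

First derive how many genes need an intermediate. A peak requires occupancy, then crosslinking, then antibody capture. If occupied promoters yield peaks with probability s, D direct targets produce about sD peaks. With P detected direct targets, it follows that:

missed targets ≈ P(1 − s)/s.

For some factors s is only about two thirds, possibly because initiation machinery obstructs detection near start sites. If that held here, and all 40 peaks marked direct targets, 20 of the 30 would need no intermediate. That value rests on little evidence, so estimate s from your recovery of independently established Cbf1 targets.

Another good ChIP dataset may recover many misses. However, it shares the same requirements, so failures can be correlated and two negatives cannot exclude occupancy.

Therefore scan all 30 promoters, including just downstream of the start site. Keep genes with proximal motifs as possibly direct. Test them by motif mutation or UV footprinting, which reads binding from altered pyrimidine dimer formation and requires adjacent pyrimidines in the motif. Begin the search for an intermediate with genes lacking both motif and peak.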